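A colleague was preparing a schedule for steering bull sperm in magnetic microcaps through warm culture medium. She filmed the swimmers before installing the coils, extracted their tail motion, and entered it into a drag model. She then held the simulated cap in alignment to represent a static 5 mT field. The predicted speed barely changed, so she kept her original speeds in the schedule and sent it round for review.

The schedule probably understates guided speed, because the model forces the tail to repeat its original stroke. A living flagellum responds to constraints, and this can be as important as the cap's drag. Expect steering to make these swimmers roughly 1.6 times faster without quickening their beat. The likely cause is a waveform change when head yaw is restrained, although that is an inference and the evidence is sparse. She should provisionally scale her speeds by 1.6, then film with and without the field, comparing speed, frequency and distance per beat.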